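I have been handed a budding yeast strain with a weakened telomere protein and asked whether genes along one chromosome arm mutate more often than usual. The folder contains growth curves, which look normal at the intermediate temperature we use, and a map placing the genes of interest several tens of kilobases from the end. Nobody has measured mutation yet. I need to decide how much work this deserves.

My first instinct is to trust those curves, but they say little about rare cells. If a fraction p of surviving divisions leaves a gene single-stranded, making it h times as mutable, the rate rises by a factor of about 1 + p(h − 1). Supposing p were 0.02 and h were 150, I would get a quadrupling with hardly any effect on growth.

So I should provisionally expect about fourfold at 50 kb, some effect past 70 kb and none by about 90 kb. Support for those distances is narrow, just one allele and arm, so I need my own map.

I will check Ddc1 foci, remove native CAN1, and reinsert it near 30, 50, 75 and 105 kb in mutant and parent. Stocks and selection stay at 23°C. Each strain gets at least twelve cultures at our intermediate temperature, and more where effects are small.

I will solve μ = f/ln(Nμ) from mutant frequency f and final cell number N, comparing medians with 95% intervals. Linked ADE2 will flag arm loss at dispensable ends as red colonies, and deleting REV3 should erase the extra mutations.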